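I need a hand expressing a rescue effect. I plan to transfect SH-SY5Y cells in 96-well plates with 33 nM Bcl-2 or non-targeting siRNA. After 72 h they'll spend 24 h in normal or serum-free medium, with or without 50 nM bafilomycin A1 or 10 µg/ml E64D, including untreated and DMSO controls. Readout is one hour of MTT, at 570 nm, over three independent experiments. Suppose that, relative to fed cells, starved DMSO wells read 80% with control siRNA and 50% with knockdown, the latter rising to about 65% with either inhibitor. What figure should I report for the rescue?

A knockdown cell spends three days losing Bcl-2, which restrains both apoptosis and Beclin 1-dependent autophagy. When serum disappears, survival signalling falls and autophagy rises over the following hours. Control cells lose 20 points of signal under that stress and knockdown cells lose 50, so the extra deficit available for rescue is 30 points, assuming each is normalised to its own fed control.

Meanwhile, bafilomycin neutralises the cell's lysosomes within about an hour, whereas E64D blocks cysteine proteases. A day of either could change the reading independently of Bcl-2. Toxicity, most plausible with bafilomycin, would tend to hide rescue. Retained mitochondria or altered formazan handling could inflate it, but would need to raise signal per cell by 30%, and similarly for two differently acting drugs. That is less likely than partial protection, and the planned inhibitor-treated fed and control-siRNA wells would expose a general shift of that size.

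During the final hour, the cell reduces MTT according to its remaining metabolic activity. A damaged cell can still contribute, so the reading describes its condition at 24 hours without establishing lasting survival.

The figure to report is a rescue of about 15 percentage points in MTT viability, from 50% to 65% of fed cells, with either inhibitor. This equals about half of the knockdown-associated deficit, since (65 − 50)/(80 − 50) = 50%. It should be calculated within each experiment and shown alongside the inhibitor-treated controls.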